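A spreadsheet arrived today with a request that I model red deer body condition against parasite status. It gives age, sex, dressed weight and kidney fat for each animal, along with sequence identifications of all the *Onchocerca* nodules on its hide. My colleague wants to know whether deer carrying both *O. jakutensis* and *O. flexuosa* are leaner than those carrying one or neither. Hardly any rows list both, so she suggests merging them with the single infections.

Hide records capture these two worms unequally. Skinning lifts *O. jakutensis* nodules away but generally leaves *O. flexuosa* in the back-muscle fascia. My "single" and "neither" groups could therefore both contain many *O. flexuosa* infections, and merging categories would only bury that. I have no defensible correction factor.

I can model condition against *O. jakutensis* nodule status, stating that the other species was effectively unmeasured and might be widespread.

Her real question needs new sampling. I will ask for deer chosen regardless of lumps, with matched hides and carcasses inspected before trimming. We should search the inner hide, chiefly the lower back and thighs, and the carcass fascia from shoulder blades to sacrum plus the thighs. We will log each nodule's surface and region, then identify it by morphology and cox1 or nd5. Because evidence for the separation is sparse, I will also tabulate species by surface.

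Only animals examined on both surfaces will enter the co-infection model. The rest will have their status coded as missing.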